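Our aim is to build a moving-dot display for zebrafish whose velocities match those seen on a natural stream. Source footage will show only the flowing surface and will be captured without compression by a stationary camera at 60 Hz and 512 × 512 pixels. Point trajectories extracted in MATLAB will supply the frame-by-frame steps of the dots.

We will run PointTracker with a 129 × 129 window, one pyramid level and an 8-pixel forward-backward threshold. With the default window and depth, points on water lacking distinct objects make large false jumps, which the display would replay as darting dots. The chosen pairing makes these less frequent but computes more slowly. The threshold is relaxed because 0.25 pixels would eliminate most trajectories; 8 is practical, though not known to be ideal. We will accept the longer processing and build the display from these tracks.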